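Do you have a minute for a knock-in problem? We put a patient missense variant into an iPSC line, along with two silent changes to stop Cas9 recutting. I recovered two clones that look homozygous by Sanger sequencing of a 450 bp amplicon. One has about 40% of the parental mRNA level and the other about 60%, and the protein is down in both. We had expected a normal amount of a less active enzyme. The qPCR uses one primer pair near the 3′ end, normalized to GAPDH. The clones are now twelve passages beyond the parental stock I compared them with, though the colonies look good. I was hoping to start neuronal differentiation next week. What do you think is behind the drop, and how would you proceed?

My first suspicion is that the clones are not truly homozygous. A large deletion or insertion on one allele can prevent your 450 bp amplicon from amplifying, leaving a clean edited trace and about half the mRNA. The next possibility is that the variant or silent changes disrupt splicing and trigger nonsense-mediated decay. Clonal or passage differences are less likely, but your comparison does not exclude them.

I would check these in parallel:

- Measure copy number at the edit by ddPCR or genomic qPCR, and sequence a 5 to 10 kb amplicon spanning it. Check nearby SNPs that are heterozygous in the parent, since losing them reveals allele dropout or copy-neutral loss of heterozygosity.
- Run RT-PCR across the flanking exons, with and without 100 µg/mL cycloheximide for 4 hours, and sequence any new bands. SpliceAI can suggest which change is responsible.
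- Repeat the qPCR with a second primer pair and two more reference genes, against unedited sister clones at similar passage.

If an allele is damaged, screen new clones for copy number first. If both alleles are intact and the drop holds, make a line with only the silent changes. Normal expression there would implicate the patient variant, which could be a real disease mechanism, while low expression means choosing different blocking changes.

I would bank and karyotype both clones now, and delay differentiation until the copy number and splicing results are back.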